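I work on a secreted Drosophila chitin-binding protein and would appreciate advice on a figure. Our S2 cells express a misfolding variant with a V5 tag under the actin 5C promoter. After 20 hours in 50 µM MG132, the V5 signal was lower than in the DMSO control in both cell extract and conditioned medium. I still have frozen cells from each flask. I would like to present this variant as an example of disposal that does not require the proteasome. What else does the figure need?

Extract RNA from those frozen cells before making that claim. A constitutive promoter does not ensure a steady transcript level during MG132 treatment. Long exposure to a high dose can reduce the message enough to lower protein severalfold in extract and medium, even for a true proteasome substrate. The evidence is slim and comes from a different promoter in vertebrate cells, so your flasks need their own test.

Treat the RNA with DNase, include reactions without reverse transcriptase, and confirm that your reference genes hold steady at equal input. Then calculate 2^(−ΔΔCt) for the transgene. If it has dropped along with V5, the figure neither demonstrates nor excludes proteasomal disposal.

Next, scan 1–10 µM over 2–8 hours for the gentlest condition that increases polyubiquitin and leaves viability and transcript intact. Run a short chase there, sampling extract, medium and insoluble material, and repeat it with epoxomicin. Check GFP mRNA from the same vector for a broader effect on expression. Your claim becomes reasonable only if turnover continues unchanged despite effective inhibition.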